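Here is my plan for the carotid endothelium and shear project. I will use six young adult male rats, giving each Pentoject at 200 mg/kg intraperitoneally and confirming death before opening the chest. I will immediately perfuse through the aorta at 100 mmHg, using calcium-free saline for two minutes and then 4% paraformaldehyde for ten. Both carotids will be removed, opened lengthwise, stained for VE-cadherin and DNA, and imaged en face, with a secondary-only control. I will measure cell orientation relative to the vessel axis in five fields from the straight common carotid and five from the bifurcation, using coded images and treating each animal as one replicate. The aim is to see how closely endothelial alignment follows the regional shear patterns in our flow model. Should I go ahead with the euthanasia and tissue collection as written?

Your measurement depends on the endothelium keeping the orientation it had in life until the fixative reaches it, so the minutes in between deserve the closest look. Concentrated pentobarbital solutions are strongly alkaline and can damage tissue they touch directly, which would matter with an injection into the heart. Yours goes into the abdomen and reaches the carotids only after absorption, dilution and buffering in blood. The dose is appropriate for euthanasia.

Flow then stops while you confirm death and open the chest. Could the cells lose their alignment in that interval? Reorientation requires remodeling of the cytoskeleton and junctions over hours, so a few minutes should leave it intact. Some blood may begin to clot, but an immediate flush makes serious obstruction unlikely.

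The saline is relevant because VE-cadherin needs calcium for adhesion, and sustained depletion lets junctions open and cells round up. However, you are flushing for only two minutes, without a chelator, and fixing straight afterward. Even slight junctional loosening should leave each cell's long axis readable. I would weigh this more heavily if you were measuring permeability or fine junction structure.

Fixing at 100 mmHg holds the wall near its working dimensions and limits the recoil and folding that could distort angles after excision. Ten minutes is reasonable for a single cell layer in direct contact with fixative. The bifurcation will be harder to flatten than the straight segment, but folds and scraped patches are recognizable in the images and unlikely to pass for an intact, poorly aligned monolayer. Your coded images limit scoring bias, and comparing regions within each rat makes good use of six animals.

I am confident that this preparation will preserve the broad regional differences in alignment, though less sure that five fields will capture every local feature of your flow model. That uncertainty gives you no reason to alter how the vessels are obtained. Go ahead with the euthanasia and collection as written.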